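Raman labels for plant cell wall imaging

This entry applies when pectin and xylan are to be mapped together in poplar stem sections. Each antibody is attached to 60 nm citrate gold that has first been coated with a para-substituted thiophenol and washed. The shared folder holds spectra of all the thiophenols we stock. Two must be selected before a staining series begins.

1. Shortlist substituents with strongly positive Hammett σp, because electron-withdrawing groups preserve the stabilizing charge as thiols displace citrate.
2. Exclude methoxy, hydroxy and amino, however attractive their spectra. Despite their polarity, these donors aggregate the gold.
3. Compare bands within the shortlist, since only dispersed labels are usable. Nitro (σp 0.78, 1336 cm⁻¹) and cyano (0.66, 2225 cm⁻¹) pair well.
4. After centrifuging and resuspending, require a red colour and absorbance near 539 nm matching identically treated uncoated gold. The ranking has limited support, and some failures appear only after spinning.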